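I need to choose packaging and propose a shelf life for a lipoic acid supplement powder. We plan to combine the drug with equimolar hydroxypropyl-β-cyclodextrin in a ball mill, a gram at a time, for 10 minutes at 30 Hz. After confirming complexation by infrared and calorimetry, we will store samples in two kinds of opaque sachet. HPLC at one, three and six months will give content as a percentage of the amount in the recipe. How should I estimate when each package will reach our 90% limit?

First secure the starting content, because your estimate depends on it more than on the curve you fit. That milling procedure can produce powder already about a third below its recipe content. A shifted carbonyl band and a vanished melting peak will not reveal this. With your first assay a month away, you could blame both sachets for drug that was absent when you filled them. An initial assay would prevent that mistake, but a deficient batch would still fail your specification on day one.

Use spray-drying, which carries essentially all the lipoic acid into the product.

1. Make the feed with 0.87 g of the cyclodextrin and 50 mL of water per gram of total solids. Once it is dissolved, add 0.13 g of lipoic acid and bring that into solution at 40 °C.
2. Set the dryer inlet to 120 °C and the pump to about 4.4 mL/min, targeting a 54 °C outlet.
3. On the day of packing, dissolve several separate samples in equal parts methanol and water. Quantify them by C8 HPLC with detection at 215 nm. They should agree and lie near nominal content. Resolve any result well over 100% before continuing.
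4. Fill both kinds of sachet from that batch, shielding it from light, which still damages the complexed drug. Check fill weights, as the powder flows very badly.
5. At each storage time, calculate retention as 100 × current content / measured initial content. Report the percentage of label claim separately.
6. Fit content against time for each sachet, and find where the lower confidence bound meets 90% of label claim. Extend storage if the crossing lies far beyond your observations.

Good recovery during drying does not establish long-term stability, so the storage measurements are still needed. Start them from an assayed, spray-dried batch, and choose the sachet that keeps it within specification longer.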